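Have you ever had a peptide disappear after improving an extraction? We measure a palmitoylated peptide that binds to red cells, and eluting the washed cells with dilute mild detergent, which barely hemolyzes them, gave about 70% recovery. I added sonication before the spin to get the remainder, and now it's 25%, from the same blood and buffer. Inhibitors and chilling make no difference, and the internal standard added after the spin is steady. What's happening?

Most likely your peptide is in the pellet. The mild wash stripped it from the outside of intact cells, whereas sonication exposes the inner membrane faces and cell contents. These offer a palmitoylated peptide many more binding sites and take up the dilute detergent, so peptide you had already eluted rebinds and spins down with the debris. Your steady internal standard argues against ion suppression, but it goes in too late to see this loss.

To check, extract the sonicated pellet with at least four volumes of isopropanol/acetonitrile (1:1) containing 0.1% formic acid, spin, and assay it. Alongside, sonicate some cell-free eluate, and spike peptide into sonicated blank cells before spinning. Finding the missing peptide in the pellet, with poor recovery of the spike, would confirm binding.

If the cell-free eluate loses signal instead, suspect foaming or adsorption to the probe and tube, and use gentle mixing in low-binding tubes. If neither accounts for it, the peptide may be bound to released protein or small vesicles and removed during cleanup, which a freshly added standard can escape. Solvent extraction of the red supernatant should reveal that.

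For the next run, I'd drop the sonication and elute the intact cells twice with fresh buffer. If the second wash is as efficient as the first, pooling them gives about 90%. If you need a true total, extract the washed cells directly with the solvent mixture, adding them slowly while vortexing so clumps don't trap peptide. Add the internal standard, ideally the isotope-labeled palmitoylated peptide, to the cells about 15 minutes beforehand, and avoid drying the extract completely, since it may not redissolve.

Your original 70% is also perfectly usable if it holds across concentrations and donors, with calibrators prepared the same way.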